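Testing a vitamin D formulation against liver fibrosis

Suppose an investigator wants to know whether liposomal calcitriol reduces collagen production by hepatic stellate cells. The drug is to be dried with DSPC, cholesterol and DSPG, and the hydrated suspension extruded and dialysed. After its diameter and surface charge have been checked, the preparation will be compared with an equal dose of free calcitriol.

Liposomes of this composition lose about 98% of their calcitriol during processing, as do those containing DPTAP instead of DSPG. Diameter and charge remain acceptable, so a supposedly equal dose would be about fiftyfold too small, and a useful treatment could appear ineffective.

Replacing DSPC with DOPC lifts retention to around 60% while scarcely affecting those measurements. Determine each dialysed batch's calcitriol concentration by reversed-phase chromatography at 252 nm, and divide the required drug amount by it to find the dosing volume. The stellate cells should receive DOPC liposomes matched to free drug by assayed content.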